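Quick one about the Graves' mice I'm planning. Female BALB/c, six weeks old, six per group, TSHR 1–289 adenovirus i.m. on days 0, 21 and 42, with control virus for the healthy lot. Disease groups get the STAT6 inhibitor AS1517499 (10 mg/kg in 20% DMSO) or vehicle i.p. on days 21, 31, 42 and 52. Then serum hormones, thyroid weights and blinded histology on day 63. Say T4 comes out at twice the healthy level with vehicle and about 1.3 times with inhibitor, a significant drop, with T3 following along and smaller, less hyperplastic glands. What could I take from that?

I'd first ask whether the inhibitor could lower thyroid hormones regardless of disease, since no healthy mice receive it. It would have to cut T4 by about 35%, eleven days after the last of four widely spaced doses, which is a lot to ask of a small molecule that has probably long since cleared. The glands help too. Blocking hormone synthesis or speeding clearance would tend to raise TSH, if anything, and leave them large, while reduced serum binding wouldn't shrink them. Lower T4 and T3 with less hyperplasia fit reduced stimulation or responsiveness much better, and outright thyroid injury should show on the sections.

Then I think about the dull parts. DMSO at 20% can irritate the peritoneum and has some anti-inflammatory activity, but both disease groups get it, and the vehicle mice still reach twice the healthy T4. The adenovirus and handling are matched between them too, so none of these plausibly explains the gap.

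I'd take it that AS1517499 attenuates Graves'-like hyperthyroidism in this model, removing roughly 70% of the excess T4, with matching structural improvement. Because dosing starts with the second immunisation, I'd describe it as limiting disease development, with reversal of established disease still untested. These readouts also don't show whether it acts on the antibody response or on thyrocytes, or prove that STAT6 is the relevant target. Measuring TSHR-stimulating antibodies in the same sera and phospho-STAT6 shortly after a dose would be my next steps.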